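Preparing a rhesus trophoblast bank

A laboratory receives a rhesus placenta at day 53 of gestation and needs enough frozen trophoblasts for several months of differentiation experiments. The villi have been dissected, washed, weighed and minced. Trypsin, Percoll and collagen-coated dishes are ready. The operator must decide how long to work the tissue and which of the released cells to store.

Build the bank from digests 4–8. Stopping at three to avoid stroma tends to leave debris and a few cells that attach and freeze badly. Later digests can supply many more trophoblasts, with little stroma remaining after Percoll and plating.

At 37 °C, perform two stationary 10-minute digests, in 0.1% and then 0.2% trypsin. Follow with six agitated 30-minute digests in 0.2%, adding serum to 10% to each supernatant. Set the first three aside. Pellet and pool the rest, filter through gauze and nylon, and centrifuge for 20 minutes over 30%/65% Percoll. Wash the interface cells and freeze them in 10% DMSO.

Culture a gradient-purified sample of each pool on collagen for 24 hours. Purity is the percentage of all nucleated cells that are positive for cytokeratin 7 and negative for vimentin; the target is at least 90%. Both stains matter, because roughly half the early cells may carry both markers.

The exact cutoff is poorly established. With each new trypsin lot, assess the rounds individually for purity, yield, attachment and survival after thawing.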